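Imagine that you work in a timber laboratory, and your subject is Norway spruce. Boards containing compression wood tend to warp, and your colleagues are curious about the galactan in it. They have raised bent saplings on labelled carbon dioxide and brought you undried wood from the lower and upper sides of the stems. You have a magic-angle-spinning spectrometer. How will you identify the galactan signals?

Most of you would try direct-polarisation INADEQUATE with a short delay, because it works for mobile galactan in primary walls. But compression-wood galactan tends to be immobile and disordered, dried or not, and its broad lines merge with cellulose.

That picture rests on young pine of one species, so test your spruce. Compare a cross-polarisation spectrum with direct-polarisation spectra at 2 and 20 seconds. If sharp galactan lines are favoured at 2 seconds, keep your INADEQUATE.

If the carbohydrates stay broad, switch to cross-polarisation proton-driven spin diffusion, or CP-PDSD. Allow 30 milliseconds of mixing, so that each carbon talks mostly to its own residue. Measure the galactan-poor upper side, the opposite wood, in exactly the same way.

Now comes the step that matters most. Cut both spectra at galactose C4, which means 78.5 ppm for 4-linked units and 69.5 for terminal units. Match their cellulose intensities, and subtract opposite from compression. The shared background largely cancels, and peaks that hold their positions as you adjust the scaling give you the assignment.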